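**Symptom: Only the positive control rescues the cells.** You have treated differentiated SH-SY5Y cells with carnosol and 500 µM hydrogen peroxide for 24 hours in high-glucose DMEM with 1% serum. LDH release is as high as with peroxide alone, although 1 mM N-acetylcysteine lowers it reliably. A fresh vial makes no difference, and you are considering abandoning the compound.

The detail that matters is the low-serum DMEM, which can leave a protectant looking inert. N-acetylcysteine works there anyway, so it cannot clear the medium of suspicion.

**Remedy:** One day before exposure, change sister wells to serum-free Neurobasal-A containing 0.4% antioxidant-free B27. Expect harsher injury, and adjust peroxide to match your DMEM wells. Repeat in both media without pretreatment, adding a 5 µM carnosic acid reference. Only that compound is known to behave this way, so carnosol may still fail. Meanwhile, report your negative as specific to this medium and injury level.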